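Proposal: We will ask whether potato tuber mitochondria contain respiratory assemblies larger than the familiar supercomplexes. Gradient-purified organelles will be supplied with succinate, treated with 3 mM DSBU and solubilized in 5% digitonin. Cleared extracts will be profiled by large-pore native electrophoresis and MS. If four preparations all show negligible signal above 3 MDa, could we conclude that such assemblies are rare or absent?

Review: This argues from absence in the soluble fraction of a specimen that has first been fixed. Fixing closely spaced proteins can make them inextractable, probably by connecting them into a continuous mesh. Replication would simply repeat that loss.

DSBU makes Arabidopsis chloroplasts largely refractory to digitonin, and even dodecyl maltoside releases little over 2 MDa. Cristae, like thylakoids, are crowded with protein, so your clearing spin might remove the assemblies you would then declare absent. For mitochondria this is only a suspicion, but it prevents the proposed conclusion.

Add the treatment that works for chloroplasts, in which about 1 mM DSBU holds the assemblies together and 1% SDS extracts them. Run that extract on a large-pore gel without Coomassie, with 0.1% SDS in the cathode buffer. Compare detergents at the same DSBU dose, using summed iBAQ intensity and cross-link counts in the upper slices. If digitonin is hiding material, SDS should reveal respiratory subunits migrating together there, and an SDS lane without DSBU should lack them. Treat their masses as apparent, and seek links between complexes before claiming a larger assembly.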